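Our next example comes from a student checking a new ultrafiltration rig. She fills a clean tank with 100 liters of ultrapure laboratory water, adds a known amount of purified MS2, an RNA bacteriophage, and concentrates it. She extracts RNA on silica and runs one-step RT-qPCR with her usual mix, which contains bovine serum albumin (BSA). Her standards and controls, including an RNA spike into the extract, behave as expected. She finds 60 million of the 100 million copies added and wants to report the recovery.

Before dividing, ask whether anything could be hiding RNA from the assay. With river or reservoir concentrates, something often is. The filter collects humic substances from decayed vegetation, some survive column cleanup, and BSA may do very little about them. That is when you would add T4 gene 32 protein at 25 ng/µL. It can restore several cycles, although reports are mixed and you would need to confirm the benefit with spiked extracts.

But look at what went into her tank. Ultrapure water and purified phage supply essentially no humic material, however much you reduce the volume. Her spike control agrees with that expectation. She has no reason to buy another protein or dilute her extract, and her usual mix is the right one.

So we do the ordinary calculation. Recovery is copies found divided by copies added, with both referring to the whole sample, and 60 million over 100 million is 60 percent. She should repeat the run to see how much that varies, and report it as the combined recovery of filtration and extraction from ultrapure water.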